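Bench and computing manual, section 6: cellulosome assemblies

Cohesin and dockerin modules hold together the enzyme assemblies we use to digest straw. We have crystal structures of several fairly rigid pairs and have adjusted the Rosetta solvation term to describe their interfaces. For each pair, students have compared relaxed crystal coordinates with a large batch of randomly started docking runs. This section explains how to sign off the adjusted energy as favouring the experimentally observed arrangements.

Random starts can leave deeper false funnels undiscovered, flattering the energy. Neither extra cluster refinement nor matching half-runs excludes them.

1. Find rivals with unbiased, low-resolution, rigid-body replica exchange, which lets trapped partners escape. Use three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance.
2. Stop drift with a harmonic penalty on centre separation beyond both maximum centre-to-surface distances plus 8 Å.
3. Run four independent five-million-step simulations from random placements, attempting swaps and saving every 1,000 steps. Cap contact rewards at −10 in two to temper the preference for large interfaces.
4. Exclude the hottest level and interchain scores above +10, then refine all survivors, since low-resolution ranks mislead.
5. Refine the same monomers identically 1,000 times in the crystal arrangement, and compare interface energy against interface RMSD.
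6. Require repeated rebinding and the same dense funnels across simulations as evidence of convergence.
7. Sign off provisionally only if the converged search leaves the native clearly lowest. A clearly deeper wrong basin fails, and anything else is inconclusive.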